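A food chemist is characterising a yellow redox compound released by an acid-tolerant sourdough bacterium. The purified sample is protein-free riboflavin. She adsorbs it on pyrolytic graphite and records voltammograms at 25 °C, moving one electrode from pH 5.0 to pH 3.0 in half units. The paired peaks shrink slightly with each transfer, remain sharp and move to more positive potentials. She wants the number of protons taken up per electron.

Fit the midpoints from this one film against pH in the ordinary way. Fresh films and recovery tests at every acid step matter when the adsorbed species is a protein, whose fold may be irreversibly altered at a surface even though it survives in solution. Riboflavin is a small molecule with no fold to lose. Its slight fading is consistent with molecules washing off, which reduces peak area with little effect on the midpoint.

For the reaction Ox + mH⁺ + ne⁻ ⇌ Red, the Nernst equation for surface coverages Γ is

E = E° + (RT/nF) ln(Γ_ox/Γ_red) − (2.303RT/F)(m/n) pH.

At the midpoint the two coverages are equal, so the logarithm vanishes. At 25 °C this leaves

E_mid = E° − (59.2 mV)(m/n) pH.

Average the anodic and cathodic peak potentials in each buffer, fit a straight line through all five points, and divide its slope by −59.2 mV per pH unit to obtain m/n. A slope near −59 would mean one proton per electron, as expected for a flavin taking up two of each in this range.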